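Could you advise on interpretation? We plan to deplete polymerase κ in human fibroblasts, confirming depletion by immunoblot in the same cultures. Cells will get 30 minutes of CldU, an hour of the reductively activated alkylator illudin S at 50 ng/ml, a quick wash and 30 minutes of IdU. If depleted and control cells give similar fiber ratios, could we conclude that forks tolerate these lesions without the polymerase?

Most people would ask whether the knockdown worked, but your immunoblot covers that. I am more concerned that you take one early look at an agent that acts through an intermediate step. Until an indirect response has had time to build, it is indistinguishable from no response.

Bacillus subtilis offers an example. Its stress response rises within minutes of a direct block to energy production, but takes hours with mycophenolic acid, probably because nucleotides must first run down. Sampling on the quick schedule misses most of it.

Your early sample is the IdU pulse, and your intermediate step is drug reduction. Similar ratios could therefore lead you to dismiss a polymerase that the cells need, so that conclusion would be unsafe.

Fork slowing by illudin S emerges over hours after washout, probably because adducts form late. Keep CldU first as your undamaged baseline, but leave three hours without drug or label before IdU. The colors need no longer touch, which is a price worth paying. Compare median lengths, with the same gap in vehicle controls. Three hours is a working interval from one fibroblast background, so pilot zero, one and three hours, taking the shortest gap that clearly separates a PCNA-K164R control from wild type.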